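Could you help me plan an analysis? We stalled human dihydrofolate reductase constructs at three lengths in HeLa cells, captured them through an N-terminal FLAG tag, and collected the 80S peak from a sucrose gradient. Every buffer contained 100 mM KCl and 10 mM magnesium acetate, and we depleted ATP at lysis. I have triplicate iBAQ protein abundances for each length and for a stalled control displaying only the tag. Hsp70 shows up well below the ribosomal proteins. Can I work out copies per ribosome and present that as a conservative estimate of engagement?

Yes, the standard analysis suits your samples. That reading becomes unsafe when a stringent wash, such as high salt with arginine, removes the 40S subunit. Hsp70 can then apparently bind newly uncovered ribosomal proteins, so its abundance may overstate binding to the chain. You kept the salt moderate and collected 80S particles, which have their subunits joined. You have no exposed interface to investigate, so proceed as follows.

1. In each replicate, average the iBAQ values of the reliably quantified large-subunit proteins. This represents one copy per ribosome.

2. Divide the nascent chain's iBAQ by that average, using the sequence of the actual construct to count its theoretical peptides. A value near one indicates that most ribosomes carry your chain.

3. Divide Hsp70's iBAQ by the same average. Hsp70 family members share peptides, so count those only once and report the cytosolic forms together if you cannot distinguish them.

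4. Repeat the calculation for the tag-only control. Subtract its mean occupancy from that of each construct to estimate the Hsp70 attributable to the reductase sequence, and show the uncorrected values too.

5. Plot occupancy against length with all three replicates visible. Judge differences against their scatter. Comparisons of the same protein between samples are more reliable than the absolute copy number, which iBAQ gives only approximately.

Describe any clear excess over the control as chain-dependent Hsp70 retained through purification. ATP depletion slows substrate release, but some chaperone will still dissociate during capture and centrifugation, so it is reasonable to call this a conservative estimate of what the stalled complexes carried in the lysate. Mention that stalled chains have longer to recruit chaperones than elongating chains do, and go ahead with the figure.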